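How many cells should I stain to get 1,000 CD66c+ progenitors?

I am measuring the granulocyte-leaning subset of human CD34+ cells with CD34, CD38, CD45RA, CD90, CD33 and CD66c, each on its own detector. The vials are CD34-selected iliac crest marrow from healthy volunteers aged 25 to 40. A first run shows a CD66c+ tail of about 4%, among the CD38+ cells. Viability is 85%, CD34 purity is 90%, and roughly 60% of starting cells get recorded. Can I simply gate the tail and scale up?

Yes. Treat the tail as your limiting population and size the tube for it.

The setting in which that expectation breaks down is second-trimester fetal liver. There, CD66c and CD33 extend over much of the CD34+ compartment, the negative gate may be the scarce one, and reading positivity as commitment can mislead. Your cells come from adult marrow, where a small CD66c+ subset is the expected pattern, and your first run agrees. The ordinary procedure applies.

1. Thaw and count the cells, block Fc receptors, and stain with your titrated panel and a viability dye. Prepare the usual single-stain controls and a CD66c fluorescence-minus-one tube.
2. Gate on stable acquisition time, scatter, singlets, live cells and CD34. Set the CD66c boundary from the control tube, and apply the same rule to every volunteer.
3. Work out the yield per starting cell by multiplying subset frequency, viability, purity and recovery. Yours is 0.04 × 0.85 × 0.90 × 0.60 = 0.01836.
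4. Divide your target by that yield. For 1,000 events you need about 54,500 starting cells.
5. Allow for variation between people. Staining 110,000 cells would cover a volunteer whose tail is only 2%. Set aside additional cells for controls.
6. Acquire until the positive gate holds at least 1,000 events, which at 4% means about 25,000 live CD34+ events. The relative counting error is approximately one over the square root of the positive count, or about 3%.
7. Report CD66c+ cells as a percentage of live CD34+ singlets for each volunteer, along with the event count.

Describing this tail as phenotypically granulocyte-leaning is reasonable for your material. As with any surface marker, a claim about what the cells actually produce would need a colony assay, but your counting experiment can go ahead as planned.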